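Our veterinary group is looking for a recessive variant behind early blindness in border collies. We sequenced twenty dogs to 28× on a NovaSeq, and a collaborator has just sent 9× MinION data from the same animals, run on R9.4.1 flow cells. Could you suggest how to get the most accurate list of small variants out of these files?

Nanopore bases are inferred from current, which barely changes along a homopolymer, so reads disagree about its length. At 9×, that disagreement can double or triple your errors in a joint caller, even a suitably trained one. Indels fare worst. Use only the NovaSeq reads, and reserve combining for dogs under roughly 15× Illumina, or for SNPs and duplications once Nanopore approaches 30×.

These cutoffs are human-derived, and experience is mixed. Call a dog with trusted genotypes, unseen in training, both ways at your depths, and compare SNP and indel F1 separately.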